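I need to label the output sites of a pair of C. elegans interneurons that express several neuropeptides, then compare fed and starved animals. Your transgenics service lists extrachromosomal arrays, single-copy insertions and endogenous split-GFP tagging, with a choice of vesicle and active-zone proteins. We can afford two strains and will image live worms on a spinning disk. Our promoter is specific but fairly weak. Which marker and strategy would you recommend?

I'd order two endogenous split-GFP strains, one tagging CLA-1 for active zones and the other IDA-1 for dense-core vesicles. Peptides can be released away from synapses, so either marker alone could miss a starvation effect.

Ask for seven tandem GFP11 copies at each protein's cytoplasmic C terminus, with single-copy GFP1-10 and a red cell fill driven by your promoter. The repeats boost brightness, and the tagged protein stays under native control. Confirm that the quote includes both the knock-in and the driver insertion.

If that exceeds the budget or proves too dim, use single-copy GFP::RAB-3 and IDA-1::GFP, accepting that RAB-3 marks vesicle clusters and that both depend on promoter activity. Avoid arrays, whose variability could swamp your effect.

For the comparison, I would do the following.

1. Split synchronized young adults onto seeded and unseeded plates after identical washes, starting with four to six hours of starvation.
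2. Image within 15 minutes of mounting, using a 60x or 100x high-NA objective, 0.3 µm steps and fixed settings.
3. Score puncta number, position and intensity blind, in about 20 worms per condition across three days.
4. Check whether starvation changes the red fill, since reduced GFP1-10 expression could mimic synapse loss.

Brighter IDA-1 can mean more vesicle delivery or less release, so any claim about secretion will need a tagged peptide later.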